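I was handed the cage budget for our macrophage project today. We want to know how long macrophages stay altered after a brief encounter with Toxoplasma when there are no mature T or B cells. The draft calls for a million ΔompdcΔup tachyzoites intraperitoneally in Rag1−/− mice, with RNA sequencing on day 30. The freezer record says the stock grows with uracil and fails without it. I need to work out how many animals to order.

The design assumes that the parasites never divide. Yet the record only covers zero uracil and plenty, and a mouse probably offers something between. About 1 µM gets this strain going, against roughly 30 µM for cps1-1, which Rag1−/− mice reportedly survive. At our dose I should expect slow expansion and deaths around the third week, even without revertants. Extra mice would not save day 30.

I'll first infect fibroblasts with twice-washed parasites of each strain and add uracil at zero and twofold steps from 0.25 to 512 µM. At 32 hours I'll count parasites in 50 random vacuoles per culture, using duplicates in three independent runs. If ours rises above its zero control at low micromolar levels, or well before cps1-1 does, I'll propose changing strains.

No cutoff is proven safe, and host uracil is only the likely explanation. My first order will therefore cover a 30-day pilot with wild-type controls and humane endpoints. I'll follow burden through day 12, measure serum cytokines, and reculture recovered parasites with and without uracil.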